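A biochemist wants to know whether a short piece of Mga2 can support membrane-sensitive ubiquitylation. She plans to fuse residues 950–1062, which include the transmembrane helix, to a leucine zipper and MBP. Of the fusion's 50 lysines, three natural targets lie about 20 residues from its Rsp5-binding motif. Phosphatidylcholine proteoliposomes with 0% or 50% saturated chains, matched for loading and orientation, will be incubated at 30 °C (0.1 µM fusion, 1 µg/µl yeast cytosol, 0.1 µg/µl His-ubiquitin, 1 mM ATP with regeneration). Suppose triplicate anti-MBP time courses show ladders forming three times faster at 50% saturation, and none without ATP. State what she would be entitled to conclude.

The obvious reading is that the fusion is ubiquitylated at a rate that depends on the surrounding membrane. An ATP-dependent ladder of MBP-containing species, formed with cytosol and ubiquitin, is the expected signature of ubiquitylation. Loading and orientation are matched, so the threefold difference is not explained by one preparation exposing more substrate, and both receive the same enzymes.

What might undo this is that the fusion has 50 lysines, and an anti-MBP blot cannot show which ones carry ubiquitin. Some of the ladder could reflect modification of MBP or the zipper. However, Rsp5 favours accessible lysines near its docking site, so the three natural targets, about 20 residues from the binding motif, are much better placed than their share of the total suggests. More importantly, the same 50 lysines are present in both membranes. Background modification that ignored the lipid would add to both rates and shrink the ratio. If modification of a tag lysine did respond to the lipid, that would still be membrane-sensitive ubiquitylation of a protein whose membrane anchor and ligase-binding motif both come from Mga2. The identity of the lysines would matter for a claim about particular sites, but her question does not depend on it.

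The straightforward reading therefore holds. She may conclude that Mga2 residues 950–1062, presented as a zipper-dimerized MBP fusion, are sufficient to support ATP-dependent, membrane-sensitive ubiquitylation by yeast cytosol. Under these conditions, the reaction runs about three times faster in phosphatidylcholine bilayers with 50% saturated chains than in those with none, and the rest of Mga2 is not required in the construct for that response.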